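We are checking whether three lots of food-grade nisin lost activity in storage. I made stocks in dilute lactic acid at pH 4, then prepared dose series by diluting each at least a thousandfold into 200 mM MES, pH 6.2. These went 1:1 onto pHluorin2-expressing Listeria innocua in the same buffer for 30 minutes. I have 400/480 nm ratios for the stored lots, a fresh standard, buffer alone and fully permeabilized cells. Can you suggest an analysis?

Your thousandfold dilution into MES leaves only a trace of lactic acid, so the samples are already at assay pH. Neutralization and a 440 nm trough check matter when acidic, lactate-rich liquid makes up much of the well, where it can erase the excitation peaks and make ratios meaningless. Your ratios can be used as they stand.

Convert each ratio R to percent intact with 100 × (R − Rpermeabilized)/(Rbuffer − Rpermeabilized). Plot against log dose and find each 50% point. Dividing the fresh standard's value by a stored lot's value gives that lot's relative potency.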